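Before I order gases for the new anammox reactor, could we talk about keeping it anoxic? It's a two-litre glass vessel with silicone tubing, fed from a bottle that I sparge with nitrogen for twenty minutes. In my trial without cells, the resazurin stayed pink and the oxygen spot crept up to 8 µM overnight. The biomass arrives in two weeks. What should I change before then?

Replace the silicone tubing first, because it is very permeable to oxygen and is probably your main source. Don't judge by the resazurin, which can stay pink in oxygen-free medium without a reductant.

- Use stainless steel or PEEK for long runs, short Viton or Norprene connections, Norprene in the pump and butyl stoppers.
- Sparge the feed through a frit for 45 to 60 minutes per couple of litres, then keep it connected to gas so that it doesn't draw in air as it empties.
- Flush the reactor at about 10 to 20 mL per minute, venting through a water lock with 10 to 20 cm of head, and trap the effluent line too.
- Order 95% nitrogen with 5% CO₂, specified below about 5 ppm oxygen, and a regulator with a metal diaphragm. Pure nitrogen strips CO₂ and raises the pH, so match your bicarbonate to the mix for about pH 7.2 to 7.5. Substitute argon if you want to measure N₂ production.

Check the spot's zero in fresh sulfite solution, then repeat the overnight trial, aiming for under 1 µM. If oxygen still rises, clamp off the lines to separate them from the vessel, and soap-test the lid and ports under slight pressure. A small remaining leak can usually be handled by continuous gentle sparging.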